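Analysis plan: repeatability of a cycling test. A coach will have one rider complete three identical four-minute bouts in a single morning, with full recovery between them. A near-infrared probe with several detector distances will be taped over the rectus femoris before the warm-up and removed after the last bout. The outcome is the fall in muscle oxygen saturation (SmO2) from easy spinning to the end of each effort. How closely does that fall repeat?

The three falls will be compared directly. For each bout, subtract end-of-effort SmO2 from the value during the preceding easy spin, using the same averaging windows every time. Report the individual falls, their mean and their standard deviation in percentage points. List them in time order, together with power and cadence, so that any drift through the morning is visible.

Fat thickness would enter the analysis if the coach were comparing riders. Over the rectus femoris, people with thicker fat show smaller measured falls when cycling to exhaustion, even among lean athletes and even when short and long detector pairs agree. A comparison of that kind calls for measuring fat at each probe site and plotting the falls against it.

Here there is one rider, and the probe stays in place all morning. The light crosses the same fat in every bout, so differences in thickness cannot account for differences between bouts. No thickness adjustment will be made, and the standard deviation will be reported as this rider's within-session repeatability.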